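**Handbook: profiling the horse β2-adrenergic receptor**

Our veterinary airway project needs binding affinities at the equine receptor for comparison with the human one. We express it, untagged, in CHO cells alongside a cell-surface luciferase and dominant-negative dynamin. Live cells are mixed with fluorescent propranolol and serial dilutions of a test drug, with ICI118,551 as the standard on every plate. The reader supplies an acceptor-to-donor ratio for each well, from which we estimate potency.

1. **Incubate for two hours on ice.** At room temperature, low-dose ICI118,551 can inflate β2 receptor signals and ruin the fit. Cold restores normal displacement.
2. **Do this even with mutant dynamin present.** It blocks uptake but still permits receptor delivery, the suspected but unverified source of the extra signal.
3. **Add substrate and read immediately.** Delays let the cells warm.
4. **Initially, run a matching bench plate.** Evidence covers just one receptor and drug pairing, so check the horse receptor yourself. Retain readings above tracer alone, because their disappearance on ice is your reason to keep chilling.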